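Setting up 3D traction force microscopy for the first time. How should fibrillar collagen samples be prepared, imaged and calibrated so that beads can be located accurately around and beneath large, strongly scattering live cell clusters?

Start with 1.5 to 2 mg/mL collagen containing sonicated 0.5 to 1 µm far-red beads, spaced about 10 µm apart. Cast a base layer on activated #1.5 glass, keeping clusters at least 200 µm above it.

Use an inverted confocal with a long working distance water objective, 0.5 to 1 µm steps and stable 37°C incubation, so you see beneath clusters without looking through them. For hidden beads, try two-photon or multiview light sheet imaging. Iodixanol can reduce scattering, but even a few percent can block fibril assembly, so soak it in after gelation and keep it in the bath. Its effect on existing fibrils is uncertain, so check stiffness and viability in a soaked pilot gel.

Finish with a relaxed reference after 10 µM cytochalasin D, waiting until the beads stop moving. Calibrate z scaling, measure noise from repeated cell-free stacks, and correct drift using distant beads. Fit matching gels' rheology to a nonlinear fiber model, such as Saenopy's.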